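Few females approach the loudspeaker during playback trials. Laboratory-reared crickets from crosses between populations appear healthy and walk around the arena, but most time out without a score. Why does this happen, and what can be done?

My best bet is that the females aren't yet receptive, or the test conditions are putting them off. Young or mated females often respond poorly, so separate the sexes before the final moult and keep females out of earshot of males. For field crickets, test virgins about 10 to 20 days into adulthood, early in their dark phase, under dim red light at around 25°C. Let each settle under a cup for a few minutes, lift it remotely and allow five minutes.

Next, check the stimulus. Aim for roughly 70 to 75 dB SPL at the release point, and match the pulse rate to the arena temperature, since preference shifts with it. Foam lining reduces echoes that make the speaker hard to locate.

The crosses may also prefer intermediate songs or be less responsive. To tell, test about ten females from each parental population alongside them, offering both parental songs, an intermediate and silence. If everyone fails, suspect rearing or the setup. If only the crosses fail, the effect may be genetic, so record nonresponses as data.

If females head towards the song but never arrive, score time near the speaker from video, or try a trackball. Retest nonresponders two days later before writing them off.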